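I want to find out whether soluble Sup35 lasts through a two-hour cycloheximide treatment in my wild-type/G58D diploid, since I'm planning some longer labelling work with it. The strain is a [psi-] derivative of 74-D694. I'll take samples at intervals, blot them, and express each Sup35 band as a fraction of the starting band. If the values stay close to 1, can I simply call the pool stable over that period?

The case in which a level band is easy to misread involves cells carrying Weak or Sc37 [PSI+]. There, wild-type soluble Sup35 falls during the chase, probably because aggregates keep capturing it, and G58D at 1:1 removes the fall. Anyone asking about disassembly in those cells has to compare the mutant's ratio with the wild type's, and then see whether guanidine lowers it.

My strain is [psi-]. It has no Sup35 prion aggregates to capture monomer or give it back, so neither process can shape my curve. I'm asking only whether the protein persists, and the starting band is the right reference for that. The standard chase will do.

1. I'll grow three independent cultures to log phase, add cycloheximide at our usual translation-blocking dose, and take the first sample immediately.
2. I'll collect equal culture volumes at 30, 60 and 120 minutes and lyse them all in the same way, cold and with protease inhibitors.
3. I'll boil the samples in SDS and blot for Sup35. Without the prion, essentially all of it is soluble, so this measures the pool I care about.
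4. I'll keep the signals within the detector's linear range and check loading with a total-protein stain. Probing for a short-lived protein will confirm that the drug worked.
5. For each culture, I'll calculate fraction remaining = Sup35 at that time / Sup35 at time zero.

A reproducible decline with even loading would mean that protein is being lost, and I could estimate a half-life from it. A guanidine arm would add nothing to this question, as there are no prion aggregates for Hsp104 to work on.

If the fractions stay near 1, I'll call the pool stable for two hours and go ahead with the labelling work.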